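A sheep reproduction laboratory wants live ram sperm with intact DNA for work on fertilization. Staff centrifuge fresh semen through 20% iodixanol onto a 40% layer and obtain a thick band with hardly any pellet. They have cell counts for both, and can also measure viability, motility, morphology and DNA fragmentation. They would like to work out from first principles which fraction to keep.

The nearly absent pellet means that the bottom layer has rejected almost nothing. A cell's velocity is proportional to its density minus that of the medium, so an interface gathers every cell whose density lies between those of its two layers.

Let G be the density of good sperm and D that of denser, damaged sperm. If top < G < D < cushion, both form one band, wherever they were loaded. Separation requires a middle layer M such that:

top < G < M < D < cushion.

In stallions, M is about 30% iodixanol (1.163 g/ml), between 20% and 40%. Those values are unverified for rams. Spin ram semen over single layers from 20% to 60%, and take as the cushion the lowest concentration where passage levels off. Then assay cells above and below lighter layers to locate both edges of the good population.

To load at the middle concentration, c%, add V × c/(60 − c) of 60% stock to volume V of extended semen. Sandwich this between cushion and top layer, and start with 1,000 × g for 20 minutes. Keep the top/middle interface, confirming that damage concentrates below it.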